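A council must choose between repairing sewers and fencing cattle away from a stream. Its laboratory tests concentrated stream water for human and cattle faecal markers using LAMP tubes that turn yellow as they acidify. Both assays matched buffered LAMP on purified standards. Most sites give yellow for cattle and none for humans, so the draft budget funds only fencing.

**Do these results justify leaving the sewers alone?**
They do not yet. In stream extracts, the human assay alone might amplify without acidifying enough to change colour. Purified standards cannot rule that out.

**What should happen before the budget is approved?**
Retest colour-negative extracts by qPCR or buffered LAMP, then reassess the sources.

**When would colour be sufficient?**
Each marker must first match the reference assay in marker-free stream water spiked with replicate tenfold dilutions and processed normally. Run those LAMP products on gels too, because a ladder without yellow reveals hidden amplification.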